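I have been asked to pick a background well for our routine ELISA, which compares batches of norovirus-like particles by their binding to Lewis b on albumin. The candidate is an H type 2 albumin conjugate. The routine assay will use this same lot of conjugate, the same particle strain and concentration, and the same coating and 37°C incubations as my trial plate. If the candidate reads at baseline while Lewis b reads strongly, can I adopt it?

My first thought is that blank glycan wells are easy to overinterpret. Canine norovirus particles can bind a glycan on albumin while missing it on polyacrylamide, and a few experiments show weak binding at 4°C to H types that are negative at 37°C. If I were deciding whether our particles recognize H type 2, I would need both carriers, a cold retest and a look at natural glycans.

But what am I actually claiming? Only that this lot, coated this way, gives no signal with these particles at 37°C. The trial plate measures exactly that, and the routine assay changes none of it. The well could be quiet because the sugar is inaccessible, because there is little of it, or because the particles have no affinity for it. In every case it is quiet under the conditions I will use. Binding on another carrier or in the cold would never enter our batch comparison.

With a baseline reading beside a strong Lewis b signal, I will adopt this lot as the background well.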